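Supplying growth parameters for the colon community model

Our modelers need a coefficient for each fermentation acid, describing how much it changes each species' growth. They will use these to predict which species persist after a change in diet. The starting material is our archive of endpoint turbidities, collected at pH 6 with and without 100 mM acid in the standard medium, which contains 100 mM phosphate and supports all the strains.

1. Remeasure growth with and without each acid at 0, 10, 50 and 100 mM phosphate, starting at pH 6. An otherwise harmless buffer can inflate a coefficient or flip its sign, which the archive cannot reveal.
2. Calculate treated/control turbidity within each level after blank subtraction, to expose dependence on buffer. Check every species, since generality is uncertain.
3. Export the ratio from the weakest buffer holding pH within 0.3 units. If neighboring levels disagree, send each with its final pH, because a single number would carry hidden medium effects into every prediction.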